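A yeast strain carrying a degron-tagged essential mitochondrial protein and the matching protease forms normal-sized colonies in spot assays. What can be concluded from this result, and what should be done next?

You can conclude only that the cells retain enough of the protein's function to grow under those conditions. Degradation may have failed, but many essential proteins support normal growth at a small fraction of their usual level.

The most informative next step is a western blot of the target in cells with and without protease, sampling in log phase and, if it is inducible, 2, 4 and 8 hours after induction. Include a dilution series of the control to estimate depletion. With mf-Lon in an ade2 strain, degradation starts only once adenine runs low, so colonies may form before the target is lost. In that case, induce by washing cells into synthetic medium with 1% glucose and 0 to 2 mg/L adenine.

1. If the target is partly depleted, synthesis is probably keeping pace. Weaken its promoter or raise protease expression.
2. If it is unchanged, check that the protease is expressed and imported, and that the degron is intact and exposed in the same compartment. Mitochondrial GFP carrying the same degron distinguishes an inactive protease from a resistant target.
3. If it is nearly gone, use PCR to exclude a remaining untagged copy, then test more demanding conditions.

Repeat the spots as tenfold dilutions on glucose and 3% glycerol at 30 and 37 °C, alongside no-protease and untagged controls. Make sure each medium permits protease expression, since glucose represses GAL promoters. Use fresh isolates to avoid suppressors, and photograph daily because slow strains catch up.

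If depletion remains insufficient, combine the degron with a Tet-off promoter.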